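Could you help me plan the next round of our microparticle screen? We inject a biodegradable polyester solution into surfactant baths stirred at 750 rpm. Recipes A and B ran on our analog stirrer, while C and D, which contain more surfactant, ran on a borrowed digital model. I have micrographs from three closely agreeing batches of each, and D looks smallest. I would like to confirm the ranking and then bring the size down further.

Your next round should first connect the two halves of the screen. You can compare A with B and C with D, but every other comparison includes a change of stirrer. That alone can move mean diameter by approximately a third at matching settings, enough to reorder your recipes.

First, standardize the vessel, bar and injection needle, and record the instrument used for each batch.

Second, adopt A as a reference. Prepare three independent batches on the digital unit, size at least 200 particles, and compare them with your existing A batches. Give this priority. Your close replicates show only that each machine is repeatable. An inverse-speed estimate may make a large offset look far-fetched, but it cannot tell you how the two baths are really agitated.

Third, if you need both machines, complete the design by running B on the digital unit and C and D on the analog one, each in triplicate. Using one mean per batch, fit log(mean diameter) = recipe + stirrer + recipe × stirrer.

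Fourth, examine the ranking within each instrument. If D wins on both, you can credit the recipe. If its advantage varies, quote it for each stirrer. Any interim report should give the sizes and say that surfactant and equipment changed together, even though more surfactant is expected to give smaller particles.

Fifth, optimize on the stirrer you will keep. Start by raising speed and lowering polymer concentration. Between about 300 and 1500 rpm, doubling speed may roughly halve diameter. Then test several surfactant levels, checking the images for rough or misshapen particles. Remake A after any hardware replacement.

I cannot predict which of your units makes larger particles, or whether they differ much at all. Little evidence exists on this, and the mechanism is unsettled. Your repeated batches will answer it for your speed and viscosity.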